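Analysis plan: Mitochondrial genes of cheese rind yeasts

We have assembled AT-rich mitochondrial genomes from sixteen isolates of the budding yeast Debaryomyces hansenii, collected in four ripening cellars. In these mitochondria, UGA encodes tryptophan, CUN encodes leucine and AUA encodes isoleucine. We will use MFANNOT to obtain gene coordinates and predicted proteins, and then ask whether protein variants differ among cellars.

Annotation will consist of one run per genome with `-g 4`, and we will use MFANNOT's proteins directly. Misplaced starts are a concern when yeasts such as Saccharomyces are run under table 3, because the program then accepts upstream AUA codons as initiators. Those species need coordinates from table 4 followed by translation with their own code. The codon assignments of our isolates already match table 4, so that setting serves both purposes and no separate translation is needed. We will make the routine comparisons of starts, lengths and introns against curated homologs.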